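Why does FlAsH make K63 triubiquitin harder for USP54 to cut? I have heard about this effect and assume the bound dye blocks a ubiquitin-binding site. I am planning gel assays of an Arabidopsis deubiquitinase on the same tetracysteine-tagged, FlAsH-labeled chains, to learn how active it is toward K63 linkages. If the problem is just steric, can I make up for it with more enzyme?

Adding enzyme is the usual response to a slow digest, but it cannot distinguish a weak enzyme from a compromised substrate. You may get convincing product bands and still report too little activity.

The effect itself is real. FlAsH labeling impairs cleavage of this trimer by the USP54 catalytic domain, and the tag is not sufficient to explain it. Your mechanism is a hypothesis, though. Dye on the chain is a reasonable suspect, but slower cleavage does not identify a blocked site, and unbound dye remaining after labeling might produce the same result. Nor would I assume that your plant enzyme is affected. You can find that out without settling the mechanism.

1. Set up native trimer, tagged trimer without FlAsH, and labeled trimer with the same enzyme dilution and buffer. Try 3 µM chains and 300 nM enzyme, the amounts used for USP54.

2. Withdraw samples at matching times and read them by Coomassie staining. If the three rates are comparable, carry on with FlAsH.

3. If labeling slows the digest, make a TAMRA version, which serves as a substrate for both USP54 and USP53. Start with ubiquitin truncated at residue 75 and extended by cysteine and alanine. Ligate a tenfold excess of it enzymatically to 180 µM K63 diubiquitin, then isolate the trimer.

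4. Label the single C-terminal cysteine on that proximal ubiquitin for one hour at room temperature, using 1.1 equivalents of TAMRA–maleimide in PBS containing 1 mM TCEP. Stop with 5 mM DTT, and clear the remaining dye by dialysis followed by size exclusion.

5. Put the new chain through steps 1 and 2 beside its unlabeled counterparts, as your enzyme could object to this dye too.

For now, leave the enzyme concentration alone. Raise it only if your Arabidopsis protein turns out to be slow on native chains as well.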